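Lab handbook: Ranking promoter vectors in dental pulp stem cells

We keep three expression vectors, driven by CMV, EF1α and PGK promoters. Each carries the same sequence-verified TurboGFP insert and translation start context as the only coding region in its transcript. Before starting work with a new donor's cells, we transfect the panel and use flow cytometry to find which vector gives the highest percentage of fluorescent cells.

Rankings can mislead when reporters differ, as when a TurboGFP vector faces pmaxGFP, whose related protein tends to lift more cells above background. This panel has one identical reporter in one position throughout, so compare the vectors directly without recloning.

1. Transfect equimolar amounts into one batch of cells, so that plasmid size does not alter the number of copies supplied.
2. Include a nonfluorescent plasmid, because the gate should reflect autofluorescence after transfection.
3. Record percent positive and intensity at the same harvest time. Check for overlap with the negative peak, since weak expression can leave cells uncounted.
4. Repeat on separate days, because passage, density and reagent affect the outcome.
5. Divide each result by that day's CMV result to reduce the influence of daily variation.
6. Choose the vector with the consistently highest percentage, since the differences belong to the vectors themselves.

Report the result as a ranking of detectable expression. A claim about DNA uptake would need its own assay.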